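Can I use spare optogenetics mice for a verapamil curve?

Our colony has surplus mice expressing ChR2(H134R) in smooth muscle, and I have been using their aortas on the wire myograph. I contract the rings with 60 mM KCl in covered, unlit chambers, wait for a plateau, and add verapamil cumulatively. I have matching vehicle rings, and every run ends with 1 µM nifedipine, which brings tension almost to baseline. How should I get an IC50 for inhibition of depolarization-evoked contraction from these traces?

Express each plateau as a fraction of that ring's KCl contraction before verapamil, after subtracting resting tension. Divide by the corresponding fraction in the vehicle rings to correct for drift. Then fit the remaining response to R = 1/[1 + (C/IC50)^h], where C is concentration and h is the Hill slope. Summarize log IC50 across animals.

These mice do need extra care when blue light supplies the stimulus. Strong illumination apparently lets enough calcium through ChR2 itself to sustain contraction with the L-type channels blocked, so a good blocker looks weak. It can also alkalinize the cells. In that experiment, you would record light-response curves with and without saturating nifedipine and work at an intensity where nifedipine abolishes contraction.

Your rings, however, were depolarized by potassium in the dark. ChR2 stays closed without light, so it provides no extra route for calcium or protons. Your final nifedipine addition also confirms that the contraction depends on L-type channels. Analyze this as an ordinary KCl assay, and state the genotype in your methods.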